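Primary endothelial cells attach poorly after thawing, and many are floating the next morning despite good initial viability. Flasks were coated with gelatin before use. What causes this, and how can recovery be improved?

The likeliest cause is thawing or freezing injury, since cells that exclude trypan blue can still die overnight. Thaw for under two minutes at 37 °C, dilute gradually into warm, freshly supplemented endothelial medium and seed at 5,000 to 10,000 cells/cm². Skip the spin, keep DMSO below about 0.5% and change the medium the next morning.

Coating is the next suspect. Use 0.1 to 0.2% gelatin for at least 30 minutes at 37 °C, or try fibronectin at 1 to 2 µg/cm².

To distinguish these, split one vial between both coatings and look at four hours. Better attachment on fibronectin implicates the coating. Failure on both, or attachment followed by lifting, points to damaged cells or medium. If fresh medium doesn't help, try another lot and check the storage history.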